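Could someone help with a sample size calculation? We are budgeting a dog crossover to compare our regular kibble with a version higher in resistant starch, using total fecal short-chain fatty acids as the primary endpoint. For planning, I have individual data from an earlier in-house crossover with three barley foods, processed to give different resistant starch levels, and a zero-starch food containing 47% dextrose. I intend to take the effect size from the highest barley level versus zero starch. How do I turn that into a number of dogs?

Your zero-starch food is 47% dextrose, enough that it may have given the dogs diarrhea, probably by osmosis. Fatty acids can then fall by half or more for reasons unrelated to resistant starch. Because sample size scales with the inverse square of the effect, an effect inflated fivefold would suggest roughly one twenty-fifth of the dogs you need. Experience differs among labs, so check your own records as follows.

1. Tabulate stool scores, fecal dry matter, intake and weight change for each old diet. Look for 3.5–4 on a scale from 1 (liquid) to 5 (hard). Normal collected mass proves little, because runny stool gets lost.

2. Exclude any diet that caused diarrhea from the planning estimates, and document why. If the records are gone, diarrhea remains a likely explanation for a dextrose gap, so do not budget on it.

3. Divide each wet concentration by its dry matter fraction. This will not restore an excluded diet to usefulness.

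4. Confirm resistant starch in the finished foods. Glucose-based assays can count dextrose as starch, and ground samples may misrepresent what reaches the colon.

5. Compare every pair of diets. Similar barley foods that all stand far from the sugar food implicate the control. At low levels, even a fourfold spread in resistant starch may barely move total fatty acids, although larger doses might.

6. Choose the smallest worthwhile difference, d, and check its plausibility against the tolerated diets, remembering that their processing differed too. From those diets, calculate s, the standard deviation of within-dog differences.

7. For 80% power at a two-sided 5% level, start with n = 7.85 × (s/d)². Refine that with paired t-test power software and allow for dropouts.

Finally, pilot both new foods for tolerance. Your regular recipe, thoroughly extruded, is a sensible candidate for the control.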